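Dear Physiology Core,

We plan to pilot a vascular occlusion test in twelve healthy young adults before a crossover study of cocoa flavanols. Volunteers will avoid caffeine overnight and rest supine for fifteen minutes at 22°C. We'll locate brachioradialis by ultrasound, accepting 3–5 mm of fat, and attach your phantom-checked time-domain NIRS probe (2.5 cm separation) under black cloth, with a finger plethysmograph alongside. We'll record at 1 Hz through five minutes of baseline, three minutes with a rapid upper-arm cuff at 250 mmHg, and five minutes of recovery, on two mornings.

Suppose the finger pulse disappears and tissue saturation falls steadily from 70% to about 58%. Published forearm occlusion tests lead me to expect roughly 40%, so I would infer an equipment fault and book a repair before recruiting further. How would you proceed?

Once the cuff inflates, the oxygen trapped in the forearm falls only as fast as the tissue uses it, so I first ask whether more could be entering. A rapid cuff at 250 mmHg should stop arterial inflow in healthy young adults, and the lost finger pulse and steady decline both argue against an important leak. Black cloth makes stray light unlikely too.

Resting muscle consumes oxygen slowly. Your fall of twelve points in three minutes is four points a minute, toward the slow end of what I would roughly expect, but plausible in a relaxed forearm. Reaching 40% would require ten points a minute. Many occlusion protocols last five minutes or continue until a target saturation is reached, so their minimum need not apply here. As a rough extrapolation, your trace would reach 50% at five minutes and 40% at seven and a half. With no plateau, it looks as though the cuff was released with plenty of oxygen remaining.

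Then I consider how that oxygen becomes a reading. Fat consumes little and can dilute the muscle signal, although 3–5 mm at this separation should leave good muscle sensitivity. Myoglobin contributes to the signal and holds its oxygen until tensions are low. Also, many published values come from continuous-wave instruments, whose scattering assumptions and calibrations can give different excursions from a time-domain fit. Duration therefore need not explain the whole gap. A phantom check cannot exclude every fault, but together with a sensible baseline and smooth decline it gives me little reason to suspect one.

I would continue the pilot without booking a repair, making one change: replace the 40% expectation with a comparison of desaturation slopes from time-domain forearm measurements over the same occlusion interval. I am fairly confident that 58% is compatible with a working instrument and a three-minute occlusion. The greater risk is delaying recruitment because of a benchmark taken from a different protocol or device.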